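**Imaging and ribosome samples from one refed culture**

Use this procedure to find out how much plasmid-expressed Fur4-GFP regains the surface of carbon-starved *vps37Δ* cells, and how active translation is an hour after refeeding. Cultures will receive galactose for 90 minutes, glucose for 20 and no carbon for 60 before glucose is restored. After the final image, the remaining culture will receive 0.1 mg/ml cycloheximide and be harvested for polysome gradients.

1. Note when the drug goes in. Added at refeeding, cycloheximide prevents detectable Fur4-GFP return in this strain. Here it follows the last image, so it cannot affect the recycling measurement.
2. Keep the scheduled glucose treatment before starvation, because it turns off the promoter and lets you follow existing permease.
3. Refeed and image for an hour, which is long enough to see return.
4. Add cycloheximide to hold ribosomes on their messages, and harvest as usual. Use the procedure unchanged.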